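Sperm whales that are often seen apart can qualify as one social unit under the usual rule, which links individuals identified within two hours of each other in at least two years. The rule never counts time apart, and its links never lapse. Gradually merging units can qualify years before they become nearly inseparable, and one unit can contain two matrilines that are often seen separately. Relying on the rule alone can therefore hide a merger or subdivision from your kinship analysis. Such subsets may truly separate, or they may be one widely spread, partly photographed unit that the rule groups correctly.

1. Apply the rule to obtain provisional units, keeping any earlier unit labels.

2. Look for subsets within each unit in each well-observed year, since divisions can weaken. Count whales as associated on days when they share a surface cluster. Calculate half-weight indices, 2x/(a+b), where x counts days together, and a and b count days each whale was identified. Divide each network by eigenvector modularity. Modularity above about 0.3 suggests subdivision, and assignments with absolute eigenvector values below 0.1 are uncertain. This is workable, but it isn't established that screening every unit improves the final list.

3. Check for a sighting gap. Take subsets from earlier labels or a different year, so that chance groupings cannot confirm themselves. For each year, compare how often pairs are identified on the same day between subsets and within them, excluding mother–calf pairs. Much lower rates between subsets reveal a gap, but not its cause. If sightings are too sparse, report cohesion as unknown.

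4. If originally distinct units move steadily towards near-constant company, keeping both labels and dating their merger is workable. If a gap persists or fluctuates, first try one unit with labelled subsets. No cutoff between these patterns is established, so try kinship tests both pooled and split.

5. If you keep merging units separate, repeat between-unit kinship tests without that pair. One closely related, merging pair can supply most of a weak apparent trend between kinship and association.

These patterns are known from one intensively observed, declining Eastern Caribbean population. How common they are, there or elsewhere, isn't established.

The usual rule is adequate when members are identified together on nearly every sighting day in every year, or when you are describing who travels together after a merger is complete. Leaving a subdivided unit whole also works if you ask only whether unit-mates are, on average, more related than other whales. For finer questions, check each year: keep the rule's units if there is no gap, and follow steps 4 and 5 if there is one.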